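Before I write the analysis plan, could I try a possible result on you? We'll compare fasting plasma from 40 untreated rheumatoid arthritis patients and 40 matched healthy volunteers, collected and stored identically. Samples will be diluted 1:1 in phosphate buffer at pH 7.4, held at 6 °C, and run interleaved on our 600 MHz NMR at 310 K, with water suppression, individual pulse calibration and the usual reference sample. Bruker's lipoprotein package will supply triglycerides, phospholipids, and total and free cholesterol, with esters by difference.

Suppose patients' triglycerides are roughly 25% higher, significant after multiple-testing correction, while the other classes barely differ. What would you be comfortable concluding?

The first thing I notice is that these concentrations come from a model. The package predicts them from overlapping signals of intact lipoproteins, using a calibration against ultracentrifugation and chemical assays, so another platform might give somewhat different absolute values. Could that create your 25% difference?

Both groups go through the same instrument and model, interleaved and identically handled. A proportional bias cancels in the ratio. A constant offset would alter the percentage a little, but couldn't create a difference between equal groups. The model would have to read patients' plasma selectively high, by roughly 0.3 mmol/L if controls average 1.2. Inflammation does alter lipoprotein composition, but total triglyceride rests on strong signals and is among the most reliable outputs, and you're measuring at the field strength and temperature the package expects. I don't see a plausible error of that size.

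So I'd be comfortable concluding that fasting plasma triglycerides are about 25% higher in these untreated rheumatoid arthritis patients than in matched healthy volunteers, with no clear difference in phospholipids or total, free or esterified cholesterol. That also makes physical sense. VLDL carries much of the fasting triglyceride but a fairly small share of the cholesterol and phospholipid, so it can rise without moving those totals much.

For the plan, I'd analyse log-transformed triglycerides, account for the matching, and report the geometric mean ratio with its confidence interval and adjusted p value. Give intervals for the other classes too, since those show how large a difference you can exclude, and state in the methods that the values are NMR-derived, with esters calculated by subtraction. Your headline can be that untreated rheumatoid arthritis was associated with higher fasting triglycerides, while the other major lipid classes were similar.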